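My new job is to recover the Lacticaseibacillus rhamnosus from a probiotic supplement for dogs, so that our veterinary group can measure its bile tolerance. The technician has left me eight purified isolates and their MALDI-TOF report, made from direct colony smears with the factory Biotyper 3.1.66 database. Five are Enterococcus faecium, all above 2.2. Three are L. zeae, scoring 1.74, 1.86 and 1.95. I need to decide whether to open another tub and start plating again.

Test the three L. zeae isolates with L. rhamnosus-specific PCR before replating. Taking their names literally could make me discard exactly what I want. With this database, directly smeared probiotic colonies called L. zeae at 1.7–2.0 are usually L. rhamnosus, whose many reference spectra don't protect it from mismatching.

I need primers that reject L. zeae and L. casei, an L. rhamnosus positive control, and negative controls of both relatives plus L. paracasei. Support for this expectation is narrow, and pet strains could differ, so I'll confirm positives independently before the bile work.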